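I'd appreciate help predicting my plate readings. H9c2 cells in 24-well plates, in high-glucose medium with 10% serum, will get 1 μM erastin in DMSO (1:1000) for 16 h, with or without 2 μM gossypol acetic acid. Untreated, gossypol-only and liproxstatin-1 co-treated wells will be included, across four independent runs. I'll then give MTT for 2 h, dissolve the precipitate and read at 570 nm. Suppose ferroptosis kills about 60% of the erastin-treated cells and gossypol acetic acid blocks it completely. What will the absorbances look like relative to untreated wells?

I'm reading formazan, which reflects cell number times reducing activity per cell, so I first wonder whether gossypol could fake a rescue. As a polyphenol it might reduce MTT directly, but 2 µM in roughly 0.5 mL is only 1 nmol, against roughly tens of nanomoles of formazan from a healthy well. That couldn't replace a 60% loss. Gossypol can also disturb mitochondria and dehydrogenases, but I expect a modest effect at this dose in 10% serum, and the gossypol-only wells would reveal it. If it offered no protection, co-treated wells would stay near the erastin value.

Could DMSO be doing some of the killing? At 0.1% for 16 hours, or even 0.2% with a second stock, I expect a few percent at most. Solvent toxicity also wouldn't be expected to disappear with liproxstatin-1.

After blank subtraction, I therefore predict erastin wells at about 40% of untreated absorbance, perhaps a little lower if the survivors are stressed. Erastin plus gossypol should return to roughly 90 to 100%, close to the gossypol-only and liproxstatin-1 co-treated wells, both of which should sit near untreated.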